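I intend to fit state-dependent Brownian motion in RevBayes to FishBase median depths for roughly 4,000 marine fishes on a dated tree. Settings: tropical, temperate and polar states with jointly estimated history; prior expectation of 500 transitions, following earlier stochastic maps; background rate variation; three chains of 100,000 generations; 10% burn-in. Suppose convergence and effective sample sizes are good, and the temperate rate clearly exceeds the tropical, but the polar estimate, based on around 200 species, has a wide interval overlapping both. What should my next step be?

Let's follow a depth value through to a rate. Each species enters as one median, leaving its within-species range behind. Differences between relatives are then scaled by the time separating them, and the model assigns that change to tropical, temperate or polar stretches of branch, or to background rate variation. What emerges is the rate at which typical depth evolves in each state.

The first place we could misroute that change is the latitudinal history. A prior favouring too many or too few transitions could put branches in the wrong state. But 500 is an expectation that the data can update, it is grounded in earlier maps, and roughly 4,000 tip states constrain the history. To manufacture the temperate excess, the prior would have to reassign a substantial share of the informative branches. It mostly has leverage on deep, ambiguous ones, while much of the rate information comes from recent splits. So we have little reason to think it drives the result.

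Next, some change could be credited to background variation when it belongs to the polar state. Here we have about 200 species, only 5% of the tips, and polar fishes cluster in a few radiations. The model therefore has few independent chances to distinguish a polar effect from a lineage that happens to evolve quickly. A wide interval is the appropriate expression of that. With good convergence and effective sample sizes, longer chains would just describe the same width more precisely, and dropping background variation would buy false confidence.

Our next step is to summarise and report the fit. We calculate rate ratios within each posterior sample and give their credible intervals and the probability that each exceeds one. We conclude that depth evolves faster in temperate than tropical lineages, while the polar rate is unresolved, which does not mean equal or intermediate. Nothing here calls for refitting.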